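Most cell biologists would expect healthy cells to respond to a drug whichever day dosing begins. However, purified rat insulin-producing cells divide in response to glucocorticoids started within three days of serum-free culture, and lose that response by about day six, although still alive. The cause is unknown. More generally, the time before a treatment can decide what the treatment appears to do.

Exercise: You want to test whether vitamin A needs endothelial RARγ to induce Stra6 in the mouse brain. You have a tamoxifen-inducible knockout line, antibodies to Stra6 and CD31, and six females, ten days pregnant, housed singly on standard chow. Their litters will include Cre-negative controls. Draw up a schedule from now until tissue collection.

Solution: As with the cultures, something happens while the material awaits treatment. The cells lose a response before dosing, whereas the pups would acquire one before tamoxifen, because chow supplies abundant vitamin A. It is a particular fact about Stra6 that it then remains for weeks after deletion, probably as existing protein. You would wrongly infer that much of its induction bypasses RARγ.

The cultures need earlier dosing, but in the mice even deletion at weaning is too late. Instead, postpone induction until the receptor has gone. Switch the dams to vitamin A-free food in four days, at embryonic day 14, and wean onto it, monitoring growth. Give all four-week-old pups 2 mg tamoxifen intraperitoneally daily for three days. At five weeks, introduce a matched diet with 14,000 IU/kg vitamin A to bring back control expression. Collect at six weeks, verify deletion, and compare strongly stained vessel length between genotypes.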